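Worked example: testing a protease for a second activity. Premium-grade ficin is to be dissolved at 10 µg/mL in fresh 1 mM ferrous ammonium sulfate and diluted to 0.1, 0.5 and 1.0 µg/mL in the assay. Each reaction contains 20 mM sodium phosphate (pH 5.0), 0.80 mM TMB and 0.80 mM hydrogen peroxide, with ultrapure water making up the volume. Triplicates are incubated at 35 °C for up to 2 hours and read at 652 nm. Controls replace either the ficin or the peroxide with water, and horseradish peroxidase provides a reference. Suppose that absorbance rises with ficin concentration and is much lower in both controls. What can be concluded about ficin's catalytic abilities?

The signal at 652 nm comes from oxidised TMB, so the task is to trace everything that could oxidise it. Trace metals in the ficin powder are one candidate, but even 0.1% iron by mass would supply only about 18 nM at the highest enzyme dose. That is negligible beside the iron added deliberately when the powder is dissolved.

The stock contains 10 µg/mL ficin and 1 mM Fe(II), and nothing removes the iron before the assay. Dilution to 0.1, 0.5 and 1.0 µg/mL ficin therefore delivers 10, 50 and 100 µM iron. The top dose contains only about 40 nM protein, so iron is in roughly 2,500-fold excess, and almost all of it lies outside any protein binding site.

In the reaction, Fe(II) meets 0.80 mM peroxide at pH 5 and generates Fenton oxidants, which convert TMB to its blue product. Some oxidant is spent on other targets, including ficin, and some of the resulting Fe(III) is bound or precipitated by phosphate, slowing recycling. These losses are unlikely to make the iron harmless. With an absorption coefficient near 39,000 per molar per centimetre, just 5 µM blue product gives about 0.2 absorbance units over 1 cm, so even inefficient, single-use iron could give a clear signal.

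Replacing the ficin solution with water removes the iron too, while omitting peroxide stops both Fenton and enzymatic oxidation. Both controls would be low under either explanation, and horseradish peroxidase shows only that the detection works.

No peroxidase activity can therefore be assigned to ficin. The rising absorbance most likely reflects rising iron. The test should be repeated with ficin dissolved in iron-free buffer, alongside protein-free blanks containing 10, 50 and 100 µM equally fresh ferrous ammonium sulfate. Activity that persists without added iron, survives chelation and tracks the purified protein would support a second catalytic function.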